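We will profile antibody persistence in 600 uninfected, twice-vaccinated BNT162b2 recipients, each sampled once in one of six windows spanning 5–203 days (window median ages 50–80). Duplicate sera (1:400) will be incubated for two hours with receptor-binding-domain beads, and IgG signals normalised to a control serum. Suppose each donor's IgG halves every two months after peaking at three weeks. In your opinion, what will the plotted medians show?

The medians should peak in the window nearest three weeks and then fall steadily. Six further months allow about three halvings, so the last window should be roughly six- to eightfold below the peak, provided the signal is in the assay's linear range.

Because each window contains different people, could donor differences create or hide that fall? About 100 donors per window will smooth out most individual variation. Age matters more, since 80-year-olds might have roughly half the IgG of 50-year-olds. That could shift individual points and alter the apparent slope, so include age when fitting a half-life. It is too small, however, to produce or erase a decline this large. The plot will show real waning.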